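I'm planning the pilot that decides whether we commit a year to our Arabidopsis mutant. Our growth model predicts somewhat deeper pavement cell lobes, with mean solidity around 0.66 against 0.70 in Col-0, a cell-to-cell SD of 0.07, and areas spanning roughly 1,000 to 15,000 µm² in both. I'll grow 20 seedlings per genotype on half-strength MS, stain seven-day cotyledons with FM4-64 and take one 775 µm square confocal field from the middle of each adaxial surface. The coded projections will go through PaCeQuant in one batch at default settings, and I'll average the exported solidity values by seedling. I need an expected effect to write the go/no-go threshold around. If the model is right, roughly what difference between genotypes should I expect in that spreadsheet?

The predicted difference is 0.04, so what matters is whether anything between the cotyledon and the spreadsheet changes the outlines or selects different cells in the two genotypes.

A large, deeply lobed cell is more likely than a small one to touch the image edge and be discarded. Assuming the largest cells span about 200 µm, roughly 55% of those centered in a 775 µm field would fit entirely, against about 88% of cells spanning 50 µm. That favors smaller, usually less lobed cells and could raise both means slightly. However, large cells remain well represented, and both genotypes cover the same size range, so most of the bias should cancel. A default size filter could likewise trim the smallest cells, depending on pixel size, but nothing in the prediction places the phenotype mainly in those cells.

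Suppose, though, that the spreadsheet showed no difference. A no-go would follow only if the exported cells fairly represented those in the image, and a cell that the software fails to recognize leaves no row to inspect. The export alone could not separate a wrong model from a failure to capture the mutant's most distinctive cells.

Nothing in the plan says that this will happen. It took experimental testing of PaCeQuant to show that it tends to understate size and lobing, seemingly by missing large, highly lobed cells. Reduced lobing can remain obvious while a modest increase fades toward wild type. That knowledge covers few imaging conditions, but the predicted phenotype lies in the vulnerable direction. The honest forecast is probably less than 0.04 and perhaps near zero, with no dependable figure in between.

The decision should rest on cells chosen without the software. Have someone blind to genotype outline all complete, in-focus cells along one diagonal of each image, giving at least 100 per genotype, and average by seedling. Comparing the solidity of those PaCeQuant found with those it missed will expose any selection. A cutoff at the full 0.04 would reject a correct model about half the time, so reserve a no-go for a manual confidence interval that excludes any effect worth pursuing.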